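A sequencer of environmental DNA naturally assumes that one clone holds one insert. I've been reading that it can hold two, separated by identical vector copies that short-read assembly collapses. Genes from different organisms then seem to be neighbours. The broader point is that an unresolved pair gets booked as one well-stocked individual.

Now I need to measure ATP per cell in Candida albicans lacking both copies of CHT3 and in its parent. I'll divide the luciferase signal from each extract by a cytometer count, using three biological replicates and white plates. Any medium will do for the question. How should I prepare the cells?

My cytometer event corresponds to the clone, and the cells within it to the inserts. In our default YPD broth, this chitinase mutant remains in chains at both 30°C and 37°C. All their ATP would enter my numerator while each chain added just one to the denominator, making the mutant look energy-rich.

The sequencers resolve their joins afterwards, but I can avoid making mine, because the defect hasn't been evident on nutrient-poor Winge agar. I'll give both strains 24 hours on it at 30°C, restreak for 14 hours, and wash them straight off into PBS. That evidence is only qualitative, so I'll check a few hundred particles of each microscopically before counting.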